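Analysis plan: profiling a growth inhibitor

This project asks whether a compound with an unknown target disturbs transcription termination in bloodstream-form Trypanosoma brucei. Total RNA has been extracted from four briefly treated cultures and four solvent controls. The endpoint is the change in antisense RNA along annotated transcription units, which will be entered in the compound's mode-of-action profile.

Because the target is unknown, treatment could mimic loss of either base J or histone H4v. Poly(A) selection exposes the local peaks of J loss. Ribosomal RNA depletion misses these, probably through its 10–100-fold higher antisense baseline, but detects the broad H4v-type rise that selection overlooks.

We will therefore prepare both stranded libraries from every extract. Within each preparation, we will divide treated by control antisense, in reads per million mapped reads over 5 kb windows. Termination-site peaks and whole-unit increases will be reported separately by fraction, as steady-state changes.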